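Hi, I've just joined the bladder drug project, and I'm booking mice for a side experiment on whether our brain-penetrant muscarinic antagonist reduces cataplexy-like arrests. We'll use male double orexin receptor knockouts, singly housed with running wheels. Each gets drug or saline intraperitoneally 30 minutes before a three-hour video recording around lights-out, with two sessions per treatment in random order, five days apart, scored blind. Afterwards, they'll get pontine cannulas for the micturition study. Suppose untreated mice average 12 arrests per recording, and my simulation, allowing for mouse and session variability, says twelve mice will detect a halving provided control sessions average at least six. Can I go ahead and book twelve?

A crossover like this works when the phenotype is stable, the drug clears between sessions and the control condition leaves enough events to count. We have a permanent genetic defect, and recording around lights-out with running wheels favours arrests. Five days should be ample washout for an ordinary muscarinic antagonist, while random order spreads any drift across the treatments.

The figure we should examine is the twelve arrests, because it comes from untreated mice and our controls will have been injected. Handling can disturb sleep and behaviour for a while. However, we have thirty minutes before recording and then three hours of observation, and saline would have to remove more than half of all arrests to take us below six. A brief disturbance is unlikely to do that. Uneven counts between mice and nights are already in your simulation, so adding animals for those would count the same uncertainty twice.

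We should also ask whether the drug has anything to act on. Removing orexin receptors leaves the muscarinic machinery involved in REM-like atonia in place, and the compound reaches the brain. It might alter arrests partly by altering activity, but that concerns the explanation for an effect, and the videos will preserve that information. Video alone cannot prove that each arrest is cataplexy, though blind scoring suits your stated endpoint of cataplexy-like arrests. Finally, pontine cannulas could disturb the relevant circuitry, but they go in after the last recording and cannot affect these counts.

Yes, book twelve and run the design as written. We can be reasonably confident that saline sessions will average above six arrests, so your simulation supports that number for detecting a halving.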